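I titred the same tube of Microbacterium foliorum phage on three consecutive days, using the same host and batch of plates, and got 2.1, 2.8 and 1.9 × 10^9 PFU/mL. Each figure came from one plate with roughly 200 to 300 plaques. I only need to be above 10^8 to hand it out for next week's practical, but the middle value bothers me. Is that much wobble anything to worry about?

No, that is normal variation for single-plate titres. Your mean is about 2.3 × 10^9 PFU/mL, and even the lowest result is 19 times what you need.

Counting 200 to 300 plaques gives roughly 12 to 14% uncertainty at 95% confidence from chance alone. Small pipetting errors across the dilution series and daily differences in the host culture easily explain the rest. Keep the 2.8 in your average, and don't bother repeating the titration.

For next week, I'd do the following:

1. Label the tube as about 2 × 10^9 PFU/mL and keep it undiluted at 4 °C.
2. Make the student aliquots the day before or that morning, keeping some stock in reserve. If you need more volume, a fivefold dilution in your usual phage buffer with calcium gives about 4.5 × 10^8 PFU/mL, which still leaves a comfortable margin.
3. If the students are counting plaques, have them bracket the right dilution. From the undiluted stock, 10 µL of the 10^-5 dilution should give about 230 plaques, so plating 10^-4 through 10^-7 allows for beginners' pipetting.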